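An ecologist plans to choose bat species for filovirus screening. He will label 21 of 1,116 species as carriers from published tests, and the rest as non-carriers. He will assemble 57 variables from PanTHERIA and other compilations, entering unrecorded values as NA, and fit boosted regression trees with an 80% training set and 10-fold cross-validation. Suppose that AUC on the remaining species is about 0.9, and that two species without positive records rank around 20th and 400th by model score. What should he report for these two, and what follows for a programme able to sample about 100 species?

Entering NA is not entirely neutral. Boosted trees can route missing values down their own branch, so missingness can stand in for being poorly studied. Modest gaps could shuffle neighbouring ranks, especially near the cutoff of 100. Changing this decision, however, requires one species to fall about 80 places or the other to rise about 300. With scores drawing on many correlated traits, including widely recorded size and range variables, that is unlikely unless a species lacks most of the influential ones.

The non-carrier label also does a second job, merging untested species with true negatives. The AUC therefore measures recognition of known positives, partly reflecting where people have looked, and rests on only about four held-out carriers. This prevents reading scores as infection probabilities, but leaves a useful basis for broad prioritisation.

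He should report the species ranked 20th, in the top 2%, as a strong screening candidate resembling known carriers, and the species ranked 400th, about 36% down the list, as lower priority with unknown carrier status. A programme sampling about 100 species should include the first and leave out the second, without describing either as shown to be infected or uninfected.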